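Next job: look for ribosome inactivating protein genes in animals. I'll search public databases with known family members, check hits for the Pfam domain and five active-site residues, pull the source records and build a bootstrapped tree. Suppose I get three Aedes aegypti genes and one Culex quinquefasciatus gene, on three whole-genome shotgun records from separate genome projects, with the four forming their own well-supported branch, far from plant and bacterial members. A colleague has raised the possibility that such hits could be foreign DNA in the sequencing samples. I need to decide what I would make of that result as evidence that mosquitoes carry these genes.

My first question is what these records contain besides mosquito DNA. Whole insects bring gut microbes, symbionts and food, and sequencing adds its own contaminants, so a species label on one shotgun record would not be enough. But stray plant or bacterial DNA should usually fall near its source in the tree. These four group with each other, far from both, and come from two mosquito genera sequenced separately.

Does that independence really remove the error? Separate projects could still share a contaminant. A common reagent or laboratory source, though, should give nearly identical sequences in both, which I can see directly in the alignment. Several distinct genes in Aedes and a relative in Culex look much more like duplication and divergence within a lineage.

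The stronger alternative is a symbiont that accompanies both mosquitoes, since some insect-associated bacteria do carry these genes. That would require related microbes in both sequenced colonies, each carrying an unusually divergent version, and each contributing enough DNA to be assembled and left in the mosquito data. I cannot exclude it from the tree alone, but it is considerably less economical than mosquito genes. The source records I am already pulling offer an easy check, because insect genes or mosquito repeats flanking the hits would tie them to the chromosomes.

I would take the result as good evidence that these mosquitoes carry ribosome inactivating protein family genes, with foreign DNA an unlikely explanation. I would give my colleague the separate projects, the distinct shared branch and the flanking sequence as the reasons to weigh. The domain and active-site residues support family membership, while expression, enzyme activity and how the genes were first acquired remain separate questions.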